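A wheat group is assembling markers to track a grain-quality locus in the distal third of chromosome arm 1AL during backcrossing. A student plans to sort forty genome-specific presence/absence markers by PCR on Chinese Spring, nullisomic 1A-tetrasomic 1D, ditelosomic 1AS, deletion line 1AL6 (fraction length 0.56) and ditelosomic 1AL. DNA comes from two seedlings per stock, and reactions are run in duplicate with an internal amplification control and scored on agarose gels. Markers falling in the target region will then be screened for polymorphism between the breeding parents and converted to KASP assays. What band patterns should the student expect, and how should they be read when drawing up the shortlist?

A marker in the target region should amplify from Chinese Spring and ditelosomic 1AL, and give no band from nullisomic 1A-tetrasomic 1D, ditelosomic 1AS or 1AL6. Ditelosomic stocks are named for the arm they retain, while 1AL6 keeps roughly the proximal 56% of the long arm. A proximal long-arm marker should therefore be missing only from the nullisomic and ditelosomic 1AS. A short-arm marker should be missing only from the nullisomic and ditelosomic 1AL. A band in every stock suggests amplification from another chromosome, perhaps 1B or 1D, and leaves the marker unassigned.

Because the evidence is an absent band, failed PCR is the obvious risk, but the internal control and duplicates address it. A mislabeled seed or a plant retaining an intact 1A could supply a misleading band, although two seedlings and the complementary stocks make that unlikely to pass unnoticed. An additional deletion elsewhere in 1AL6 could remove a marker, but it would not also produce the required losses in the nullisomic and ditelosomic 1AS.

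Those checks protect an absent band, but what would show that a band in 1AL6 really means a proximal position? The breakpoint describes a chromosome seen under the microscope, whereas PCR finds sequence anywhere in the genome. Nothing else in this panel divides the long arm, so nothing tests that reading.

It has been found in limited experimental testing of this stock, and could not be worked out from its description, that 1AL6 retains some markers from the distal part of the arm. Translocation is one unconfirmed explanation. The textbook patterns therefore have an exception that duplicates and sibling seedlings would faithfully repeat.

The student should add 1AL3, which breaks at 0.61, and score the long-arm markers on it. A marker missing from 1AL3 but present in the nominally shorter 1AL6 exposes the problem. Markers absent from either deletion should go forward to parental screening as distal candidates. Those amplifying in 1AL6 should stay listed as "1AL, bin unresolved" until 1AL3 places them.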